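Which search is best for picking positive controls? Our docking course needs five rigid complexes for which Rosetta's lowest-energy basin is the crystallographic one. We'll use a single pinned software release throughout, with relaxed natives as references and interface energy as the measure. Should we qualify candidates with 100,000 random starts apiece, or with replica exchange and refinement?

Best answer. Scores changing between versions would ordinarily be a concern, but you have pinned the release.

What matters is that "lowest" is a claim about everywhere, and you have guaranteed a visit to only one place. Short, local trials tend to leave other deep minima undiscovered, so the supplied candidate may win by default.

Your relaxed native is that candidate. You could label a complex a scoring success when Rosetta really prefers another interface, and then teach from a false control.

Go with replica exchange. A random-start run of that size can miss funnels below the native, however well its halves agree or its clusters are polished. Use four independent five-million-step simulations, with three temperatures ranging from mostly bound to mostly unbound. After excluding the hottest level and interchain scores above +10, refine every pose as you do the native. Keep a complex, provisionally, only when the simulations populate the same regions and its native basin remains clearly lowest.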